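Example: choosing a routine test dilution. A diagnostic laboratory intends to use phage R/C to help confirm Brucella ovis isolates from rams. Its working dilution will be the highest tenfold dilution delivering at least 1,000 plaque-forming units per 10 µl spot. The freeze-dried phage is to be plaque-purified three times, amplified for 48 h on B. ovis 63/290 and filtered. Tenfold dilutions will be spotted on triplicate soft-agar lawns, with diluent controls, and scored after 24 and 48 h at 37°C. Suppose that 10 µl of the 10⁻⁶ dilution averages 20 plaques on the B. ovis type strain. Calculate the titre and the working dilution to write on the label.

A plaque count measures infectivity on a particular host, so the first question is whether propagation could make this count misleading. Growth on one strain can select host-range variants or modify the phage, changing its plating efficiency elsewhere. Here, however, 63/290 is itself the B. ovis type strain, so propagation and titration use the same host, and the intended targets belong to the same, very uniform species. Plating efficiency on field isolates would have to fall roughly a hundredfold to reduce a working spot to scattered plaques, and nothing given suggests that. The stated plaques also imply an adequate lawn, for which B. ovis normally needs enriched medium and added CO₂.

The titre is the count divided by the volume and dilution: 20 ÷ (0.01 mL × 10⁻⁶) = 2 × 10⁹ PFU/mL. A 10 µl spot therefore delivers about 200 PFU at 10⁻⁵ and 2,000 PFU at 10⁻⁴. The true mean would have to be below 10 plaques, or at least 100, to change the choice.

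The label should give a titre of 2 × 10⁹ PFU/mL on B. ovis 63/290 and a working dilution of 10⁻⁴ (1:10,000), delivering about 2,000 PFU per spot.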